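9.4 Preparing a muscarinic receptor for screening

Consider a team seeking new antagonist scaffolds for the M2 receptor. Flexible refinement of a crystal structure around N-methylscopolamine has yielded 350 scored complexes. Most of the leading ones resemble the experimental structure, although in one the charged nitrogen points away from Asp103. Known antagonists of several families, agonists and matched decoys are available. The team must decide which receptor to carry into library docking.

The telling detail is that the team wants new scaffolds, which will be docked after N-methylscopolamine has been deleted. Only the cavity survives. The stray complex may therefore be the most useful, even if its pose is physically wrong. Conversely, refinement favours the refining ligand's own family, and a convincing pose can leave a pocket that screens worse than the crystal. Agreement with the crystal pose is thus an unreliable basis for selection.

Instead, sample the different binding patterns and benchmark them. Retain roughly 25 complexes by the equally weighted sum of normalized docking and protein-quality scores. Convert their contacts into interaction fingerprints, and cluster hierarchically using Jaccard distance, 1 − (shared interactions / interactions in either), with an initial cutoff of 0.6. Each cluster, however small, contributes its best scorer. Dock the known ligands and decoys into these and the crystal, then choose by early enrichment of the desired families.

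This practice rests on limited retrospective evidence, so confirm the choice with held-out antagonists. Without enough known actives, fingerprints alone cannot reveal the winner.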